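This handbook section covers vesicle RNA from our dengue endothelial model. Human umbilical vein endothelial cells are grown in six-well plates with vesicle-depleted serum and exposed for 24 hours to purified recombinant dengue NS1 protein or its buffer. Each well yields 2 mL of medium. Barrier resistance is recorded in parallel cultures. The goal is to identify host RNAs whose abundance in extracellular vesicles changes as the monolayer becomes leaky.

A profile produced in haste with the cleanup for infected medium could lose real cargo and gain nothing. Heating at 56°C with RNase A is useful when flavivirus virions would precipitate beside vesicles and add their own RNA. These cells receive only a purified protein and make no virions, so ordinary precipitation is appropriate.

1. Harvest NS1 and buffer wells at the same time, because collection time affects how much material accumulates.
2. Clarify at 5,000 × g for 1 hour at 4°C, so that RNA in cells and debris stays out of the preparation.
3. Mix the supernatant with ExoQuick-TC and follow the supplier's instructions, since precipitation suits these small volumes.
4. Take off all the liquid and dissolve the pellet in denaturing lysis reagent, which protects the RNA as it is released.
5. Confirm CD9 and CD63 in a parallel pellet to show that vesicles were recovered.
6. Compare NS1 with buffer samples as usual. Report the results as RNA from a mixed vesicle preparation, because the polymer does not isolate pure exosomes.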